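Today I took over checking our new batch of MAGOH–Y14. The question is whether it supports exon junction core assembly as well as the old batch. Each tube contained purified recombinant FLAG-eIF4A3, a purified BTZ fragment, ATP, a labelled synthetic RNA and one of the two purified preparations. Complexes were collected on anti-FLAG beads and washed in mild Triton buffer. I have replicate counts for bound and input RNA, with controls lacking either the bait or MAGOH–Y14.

These counts arise when eIF4A3 closes around RNA with ATP, MAGOH–Y14 holds it shut, and the beads collect the labelled complex. More stable assembly should therefore leave more RNA after washing.

When would I distrust that reading? In a splicing extract, eIF4A3 can associate with a stalled spliceosome and retrieve its RNA without having clamped onto it. There I would include 1% Empigen BB during binding and washing, since it removes that association and spares the locked core without crosslinking.

These tubes, however, contain only purified proteins and RNA. There is no spliceosome to provide that indirect route, so the mild washes are suitable and I can analyse the existing counts.

I will calculate recovery as bound counts minus no-bait counts, divided by input counts, times the fraction of input counted. The tubes without MAGOH–Y14 show how much RNA eIF4A3 and BTZ retain by themselves. I will compare the increase above that level for the two batches at matched concentrations, and accept the new one if they agree within replicate scatter.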